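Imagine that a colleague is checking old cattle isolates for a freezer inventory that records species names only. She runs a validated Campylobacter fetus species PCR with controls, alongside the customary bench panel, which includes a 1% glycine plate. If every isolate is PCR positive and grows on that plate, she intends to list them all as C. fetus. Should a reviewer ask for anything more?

Her work is sufficient for this inventory. Growth on 1% glycine becomes a problem when it is used to name the subspecies of a mammalian isolate, because venerealis, including biovar intermedius, can grow there just as fetus does. Such a call is presumptive and needs genetic confirmation for bovine reproductive isolates. Her list, however, stops at the species, which the PCR establishes whichever subspecies is in the vial. Testing a range of glycine concentrations would change none of the entries. Approve the work and list the isolates as C. fetus.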